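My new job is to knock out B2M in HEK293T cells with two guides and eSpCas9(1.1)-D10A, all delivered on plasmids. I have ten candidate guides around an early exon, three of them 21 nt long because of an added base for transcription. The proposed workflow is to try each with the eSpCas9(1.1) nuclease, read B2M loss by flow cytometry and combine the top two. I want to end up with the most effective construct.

The trouble with this workflow is that it selects with one enzyme and edits with another. In plasmid-transfected human cells like mine, guides that look poor with eSpCas9(1.1) can work well in a pair with its nickase. One of my 21-nt guides could score badly alone and still be half of the best construct, and I would never build it. So the deciding measurement has to be knockout by pairs with eSpCas9(1.1)-D10A.

First, I will check targets and PAMs against our cells' sequence. Anything missing either one gets replaced, as does anything that is not expressed.

Second, I will still do the nuclease run, but to find strong partners. A low score will not remove anyone from the list.

Third, I will map combinations on opposite strands with their PAMs pointing outward, no more than about 100 bp apart. I will include strong guides with each other and give every weak guide a strong partner where the map allows. I won't rely on two weak ones together.

Fourth, I will transfect those combinations with the nickase. For each weak guide, I need its nuclease well in the same run, plus each member of its pair alone with nickase. The plate also needs a non-targeting control and a pair we know works. Filler plasmid will keep total DNA level.

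Fifth, I will count a guide as rescued if its pair gives clearly more B2M-negative cells than its nuclease well and both single nicks. That won't tell me why it works, but I can choose without knowing.

Sixth, for failures, I will try a different partner, Sniper-Cas9-D10A or plain D10A, and only then new designs. If the known pair fails too, I will troubleshoot the assay before anything else.

This way of selecting hasn't been tested head to head against combining nuclease winners, but it does find good pairs that the original plan excludes. I will take whichever pair gives the most B2M loss with the nickase.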